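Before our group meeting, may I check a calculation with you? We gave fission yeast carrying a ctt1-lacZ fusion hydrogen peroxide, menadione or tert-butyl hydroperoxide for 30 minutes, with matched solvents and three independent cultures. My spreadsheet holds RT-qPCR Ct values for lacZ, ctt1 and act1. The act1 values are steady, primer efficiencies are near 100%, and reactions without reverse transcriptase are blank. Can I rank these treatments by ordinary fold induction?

Yes, you can. Ranking oxidants with lacZ goes wrong when the readout is enzyme activity, because each agent may damage the protein to a different extent. Your values measure RNA, so they do not depend on working β-galactosidase.

Subtract the act1 Ct from each target Ct to obtain ΔCt, then calculate fold induction as 2^(ΔCt solvent − ΔCt treated). Average the replicates on the log scale and show their spread. Rank the treatments by ctt1, with lacZ alongside, and state the doses and exposure time on your slide.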